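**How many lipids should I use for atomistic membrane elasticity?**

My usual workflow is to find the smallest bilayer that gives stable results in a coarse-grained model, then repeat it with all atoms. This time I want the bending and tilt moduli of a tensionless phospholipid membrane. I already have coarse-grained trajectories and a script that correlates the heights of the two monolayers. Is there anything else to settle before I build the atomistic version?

Yes, recalculate the size for the atomistic force field. Monolayers stop moving together above a model-dependent wavevector qd. For DPPC, it is about 25% lower in CHARMM36 than in MARTINI (0.82 versus 1.1 nm⁻¹), which means almost twice as many lipids. Your smallest coarse-grained box may therefore lack the necessary long waves, and running longer cannot recover them.

For N total lipids of area a, take L = √(Na/2). Count the distinct nonzero values of q = (2π/L)√(i² + j²), for integer i and j, below 0.9qd. You need more than three. For CHARMM36 DPPC, stay at or above 1,500 lipids. Approaching 5% precision takes about 1,800 and much longer sampling than MARTINI needs.

Have your script fit the height cross-spectrum C(q) using L²q⁴C(q)/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴], with qd adjustable alongside the bending modulus κ and tilt modulus κθ. These sizes are not established for other lipids, so recount with your fitted qd.

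If that is unaffordable, lipid tilt spectra can give κ from roughly 650 lipids, though the answer depends on how you define the surface and tilt fields.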